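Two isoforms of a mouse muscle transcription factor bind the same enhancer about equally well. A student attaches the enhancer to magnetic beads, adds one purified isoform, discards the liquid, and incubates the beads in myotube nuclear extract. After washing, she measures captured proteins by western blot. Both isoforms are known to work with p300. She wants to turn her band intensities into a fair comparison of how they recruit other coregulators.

Start with what makes a band. At factor input x, the signal is S(x) = B + R(x)q(x), where B is background without factor, R is factor surviving the final wash, and q is coactivator recovered per retained factor.

If q were constant, filling the DNA would maximize recovery. But extract holds a finite supply of coactivator, and pre-bound factor can detach during incubation. Released factor might compete for that supply, while crowding or aggregation might also lower q. Whenever q falls proportionally faster than R rises, adding factor reduces S. Nothing in that condition requires full DNA, and discarding unbound factor beforehand does not exclude it. These mechanisms are unproven, and the decline's generality is unknown.

Similar DNA binding says nothing about q, so the isoforms may peak at inputs several-fold apart. Each peak must therefore be located by measuring S, which leads to this procedure.

1. Fix DNA, extract, volume, incubation, washes and any required agonist, since these shape the curve.
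2. Adopt p300 as the benchmark, so that the candidates do not determine their own test conditions.
3. Perform the entire pulldown for each isoform in doublings from about 0.06 to 4 µg. Omit factor from one reaction to obtain B.
4. Blot for p300, another known coactivator, a shared isoform epitope to obtain R, and a factor-independent bead-binding protein to control loading.
5. Choose each isoform's lowest x with near-maximal S − B, widening the range if the maximum lies at an edge. Check that the other coactivator recovers well.
6. Compare those inputs on one gel, in three independent pulldowns, reporting absolute recovery and q = (S − B) / R.

Because q depends on dose, it is not an affinity, and differences need confirmation at nearby inputs and in cells. Match occupancy, if required, only where neither curve has turned downward. Repeat the titration whenever the factor, template or extract changes.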